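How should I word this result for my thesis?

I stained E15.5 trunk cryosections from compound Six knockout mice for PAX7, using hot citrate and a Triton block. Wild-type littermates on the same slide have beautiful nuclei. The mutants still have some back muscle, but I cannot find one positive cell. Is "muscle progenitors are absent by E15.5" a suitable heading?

**Best answer:** That heading is premature. Deleting upstream regulators can lower PAX7 per cell, and bright littermates only prove that you detect normal levels. Try acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. Evidence for this is limited, so compare citrate, acetone and both on adjacent mutant sections containing muscle, with no-primary controls. Use whichever best reveals specific mutant nuclei on both genotypes. Until you can detect mutant progenitors where they persist and have checked independent markers, write "no PAX7-positive cells were detected under these conditions."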